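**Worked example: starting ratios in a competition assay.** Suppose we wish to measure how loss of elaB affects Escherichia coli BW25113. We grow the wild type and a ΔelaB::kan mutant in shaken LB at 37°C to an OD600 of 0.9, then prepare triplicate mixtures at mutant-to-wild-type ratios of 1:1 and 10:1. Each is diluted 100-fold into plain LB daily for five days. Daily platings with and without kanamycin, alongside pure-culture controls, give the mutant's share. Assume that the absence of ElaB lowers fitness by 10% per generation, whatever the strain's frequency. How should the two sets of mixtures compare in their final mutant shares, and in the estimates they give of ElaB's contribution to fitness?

The mutant should finish at about 3% of the 1:1 mixtures and about 23% of the 10:1 mixtures, and both sets should give the same fitness cost of about 10% per generation.

Each 100-fold dilution allows 6.64 doublings, so five days provide about 33 generations. Taking a 10% cost to mean that the mutant-to-wild-type ratio is multiplied by 0.9 each generation, the ratio falls to 0.9^33, or about 0.03, of its starting value. A ratio of 1 becomes 0.03, giving a share of 0.03/1.03, while a ratio of 10 becomes 0.30, giving 0.30/1.30.

The mutant also carries the kanamycin marker, so any cost of that marker is included in the measurement. To change the interpretation, it would have to be a substantial part of the 10%. A single chromosomal copy of this resistance gene is a slight burden in LB, roughly a percent or less, and it would affect both starting ratios equally. It therefore leaves the comparison intact and has little effect on the estimate.

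Fitness is calculated from the change in ratio, so the starting value cancels. Plotting the natural logarithm of the ratio against generations gives two parallel lines, separated by 2.3, each with a slope of about −0.105. Both correspond to a relative fitness of 0.90 for cells lacking ElaB.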